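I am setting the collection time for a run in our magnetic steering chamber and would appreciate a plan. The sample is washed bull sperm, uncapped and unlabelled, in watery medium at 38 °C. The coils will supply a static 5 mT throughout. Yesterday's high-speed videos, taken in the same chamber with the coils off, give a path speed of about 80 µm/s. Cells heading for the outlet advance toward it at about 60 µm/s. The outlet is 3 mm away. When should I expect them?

Divide the distance by the rate of progress you have already measured. That is 3,000 µm divided by 60 µm/s, or about 50 seconds for cells that keep heading toward the outlet.

Coils-off measurements can mislead when a sperm's head sits in a magnetic cap. The field then exerts torque on the cap, and speed can rise by around 60%, probably because restraining the head changes the flagellar waveform. Your cells are uncapped and unlabelled, so a 5 mT field has no appreciable hold on them. Yesterday's speeds apply without a multiplier, and you can proceed as for any motility run.

1. Confirm the pixel scale and frame rate of the videos, since an error in either carries straight into the arrival time.
2. Check that positions were smoothed over about 0.1 seconds, so that head wobble has not been counted as travel.
3. For each cell moving toward the outlet, divide its displacement in that direction by the elapsed time. Use these values for timing, because the 80 µm/s path speed includes motion that brings cells no closer.
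4. Divide 3,000 µm by each value to get a spread of expected arrival times. Set the collection window from that spread, and allow extra time for cells that turn along the way. The field will not keep them on course.
5. Match yesterday's medium, temperature and time since washing. Take a short video before starting to make sure that the new sample is comparably motile.
6. Let any flow from loading settle, using suspended debris to check that the fluid is still.

Begin watching the outlet well before 50 seconds to catch the fastest cells. If arrivals are much later than expected, look first at stage temperature, declining motility, curved paths and sticking to the walls.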